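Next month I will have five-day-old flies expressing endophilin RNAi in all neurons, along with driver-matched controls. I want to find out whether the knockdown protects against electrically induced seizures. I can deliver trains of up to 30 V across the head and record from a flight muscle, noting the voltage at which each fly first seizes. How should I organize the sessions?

Simply climbing from a low voltage could mislead me. Neuronal AP-2µ knockdowns seldom seize when stepped from 5 to 30 V, but usually do when started at 20 V. Some lines show little gap, so I need to check endophilin directly.

Each session, I'll randomly split both genotypes between those two starts, using 5 V increments and five-minute rests, and compare proportions seizing by 30 V. Should more seize from 20 V, I'll call the result schedule-dependent and record low-start failures as "no seizure," with no threshold attached.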